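When you clone a Mu-tagged restorer in S-type cytoplasmic male-sterile (CMS-S) maize by comparing insertions among fertile relatives, the causal insertion sometimes goes undetected in one of them. Only restored pollen functions, so it seems safe to require the insertion in every fertile descendant. That rule can discard the right gene.

New CMS-S restorers arise by mutation at many loci, and pollen carrying one functions. A fertile plant can therefore truly lack its father's restorer and carry a different one. Direct evidence that this explains noncarriers is thin, and the rate isn't established. Noncarriers turn up occasionally in early backcrosses of Mu-derived stocks, while other families have none. Any particular absence could instead be a detection miss or a sample mix-up.

Whatever the cause, don't let one absence veto a candidate. When no insertion appears in every sequenced relative, keeping those found in three of four is a workable filter, though the best allowance for larger panels isn't established. If you have a perfect match, test it, and try the near misses next if it fails.

To test a candidate:

1. Genotype fertile relatives by PCR, and retest negatives with controls.

2. Cross each confirmed fertile noncarrier to a CMS-S carrier and score the kernels. If your restorer is seed-lethal when homozygous, about half defective kernels indicates the same locus, so suspect a linked gene or another lesion in your candidate. Normal kernels point to a different restorer, and that plant doesn't count against the candidate. This test doesn't apply to restorers without a seed phenotype.

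3. Separate linked candidates, since even a physically distant insertion on the same chromosome can pass the filter. Pollinate a CMS-S carrier with a normal-cytoplasm nonrestorer, genotype the progeny, and look for the recombinant class with roughly half starch-filled pollen. Score several plants per class, because recombinants lacking the causal insertion can fill some pollen without shedding it, and a stunted carrier can score low.

4. Confirm the gene with independent alleles that restore fertility and fail to complement the seed phenotype. An insertion in the 5′ untranslated region that gives no phenotype is inconclusive.

The strict filter does yield a candidate for some restorers, but you can't count on that beforehand. Whether true noncarriers also arise in stocks with no Mu history, or in other CMS systems, isn't established, so check exceptions there too.

Keep an insertion that most fertile relatives carry, and let retesting, allelism crosses and independent alleles decide whether it is the restorer.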